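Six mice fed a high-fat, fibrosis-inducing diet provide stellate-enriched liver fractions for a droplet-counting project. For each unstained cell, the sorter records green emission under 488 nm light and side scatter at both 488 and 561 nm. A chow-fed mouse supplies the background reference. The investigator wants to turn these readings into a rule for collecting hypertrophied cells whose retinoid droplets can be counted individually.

Green intensity sums over a cell, so it cannot distinguish discrete droplets from diffuse glow. Scatter adds information: although droplets raise it, the highest values belong mostly to cells that emerge opaque. The rule is therefore green above the control and dim cells, with side scatter in the medium band below a cap. Logarithms compress that distinction, so plot scatter linearly, ideally at 561 nm to avoid any 488-excited fluorescence. Because the populations overlap, only around half the collected cells will be intact. The evidence is narrow, so locate the cap by microscopy of test-sorted bands.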